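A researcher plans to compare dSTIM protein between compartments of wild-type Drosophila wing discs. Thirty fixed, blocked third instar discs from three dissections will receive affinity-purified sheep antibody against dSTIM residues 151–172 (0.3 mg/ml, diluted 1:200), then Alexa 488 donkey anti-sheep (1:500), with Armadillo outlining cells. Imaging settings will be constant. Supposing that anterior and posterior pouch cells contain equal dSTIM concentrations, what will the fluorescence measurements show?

The stain has no dSTIM-deficient control, so some fluorescence could be non-specific binding. To create a difference, however, that background would have to favour one compartment. Anterior and posterior pouch cells lie in the same epithelium and share fixation, blocking, antibodies and imaging settings, and an affinity-purified antibody at 1.5 µg/ml gives little reason to expect heavy sticking. Shared background could dilute a real difference, but here there is none to dilute.

Mean fluorescence at matched depths should therefore be about the same in both compartments. Overall brightness will vary among discs and dissections, but the posterior-to-anterior ratio within each disc should cluster around 1, with no step at the compartment boundary.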